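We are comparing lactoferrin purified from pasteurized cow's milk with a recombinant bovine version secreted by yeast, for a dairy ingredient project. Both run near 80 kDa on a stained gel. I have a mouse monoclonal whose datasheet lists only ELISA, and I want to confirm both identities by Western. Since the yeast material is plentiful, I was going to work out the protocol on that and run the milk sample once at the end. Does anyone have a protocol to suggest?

Test the milk protein itself both with and without reductant before settling on conditions. A recombinant can be recognized under conditions that leave its natural counterpart undetectable. Monoclonal 1C4, for example, can miss Ara h 2 from roasted peanuts unless it is reduced, while binding recombinant forms either way. That is a single antibody and allergen, and other monoclonals need intact disulfides. Neither lactoferrin's many disulfides nor the ELISA listing tells you how yours will behave.

Make a 4× buffer from 200 mM Tris at pH 6.8, 4% SDS, 40% glycerol and a little bromophenol blue, in one version with 300 mM DTT and one without. Add one part of each to three parts of each protein, and heat at 95 °C for 10 minutes. Run 2 µg per well on twin gels, spacing the two treatments apart. Stain one with Coomassie and blot the other.

Keep the condition that shows milk lactoferrin at its expected size. If a lane stains and reacts with a polyclonal antibody but not your monoclonal, suspect epitope recognition before doubting the protein.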